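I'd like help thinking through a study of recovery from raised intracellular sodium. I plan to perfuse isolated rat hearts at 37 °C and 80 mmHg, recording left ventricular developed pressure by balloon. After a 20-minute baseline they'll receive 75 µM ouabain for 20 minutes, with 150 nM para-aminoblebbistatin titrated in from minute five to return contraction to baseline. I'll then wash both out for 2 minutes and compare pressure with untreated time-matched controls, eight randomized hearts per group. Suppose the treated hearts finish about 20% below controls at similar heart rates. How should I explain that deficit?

Let's begin with the balloon. At fixed volume and similar rate, it reports the force that myosin generates, which depends on calcium delivery and on how many myosin heads are available. Injury and a myosin inhibitor can therefore give the same reading.

During treatment, we balance two opposing drugs, so we need to ask whether they leave together. Ouabain dissociates quickly from the rat's dominant, low-affinity pump, and its inotropy fades as sodium is pumped out. Para-aminoblebbistatin must leave myosin and then diffuse out of the cells and tissue. Two minutes, including the tubing's dead volume, is unlikely to clear it.

Would enough remain? We might doubt it, since 150 nM is below its usual micromolar inhibitory range. But if the titration works, we have direct evidence of its effect in these hearts. As a rough illustration, if ouabain alone raises pressure to 140% of baseline, restoring 100% requires about 29% inhibition. Once the inotropy fades, retaining about two thirds of that inhibition leaves us 20% below controls. We could thus obtain the entire deficit with no lasting harm from sodium.

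We should also consider calcium overload injury. It is possible, but rat hearts tolerate this dose comparatively well, and we would look for raised diastolic pressure, arrhythmias or a deficit that persists. Residual sodium elevation alone would tend to increase force.

Our likeliest explanation is lingering myosin inhibition, unmasked as ouabain washes out, and we cannot attribute the deficit to sodium from this comparison. We should add a para-aminoblebbistatin-only group with the same dosing schedule and follow washout for roughly 20 to 30 minutes, longer if pressure is still climbing. A similar deficit in that group, with both recovering together, would confirm carryover. Only an additional, persistent deficit would point to injury from the ouabain exposure.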